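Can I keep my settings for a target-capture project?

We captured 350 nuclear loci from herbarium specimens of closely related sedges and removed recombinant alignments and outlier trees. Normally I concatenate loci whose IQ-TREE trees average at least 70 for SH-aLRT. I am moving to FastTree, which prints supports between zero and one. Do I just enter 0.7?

Best answer: No. FastTree's supports run much higher even after rescaling, so 0.7 may admit almost every locus. For speed, use `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` and keep your threshold. Otherwise, calculate mean internal support, counting zeros, for about 50 representative loci in each program, and take the FastTree threshold that best recovers IQ-TREE's selections. Confirm it on additional loci, because this calibration is untried and the evidence for the gap comes from bacteria. If the two rankings differ sharply, stick with IQ-TREE.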